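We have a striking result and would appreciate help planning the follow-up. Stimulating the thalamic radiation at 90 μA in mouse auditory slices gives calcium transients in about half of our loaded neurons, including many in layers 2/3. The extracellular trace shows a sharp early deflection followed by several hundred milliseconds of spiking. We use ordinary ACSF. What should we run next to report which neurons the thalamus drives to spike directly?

Repeat the experiment at 90 μA with recurrent activity suppressed. The late spiking indicates an UP state, a network event that probably accounts for nearly all your responders. Resist simply turning the stimulator down, because direct spikes often drop out before UP states do. This has been examined only sparsely, so include a current series with spike recordings.

Once you have shown that UP states occur reliably in ordinary ACSF, raise CaCl₂ to 4 mM and MgCl₂ to 4.2 mM, leaving out phosphate and sulfate. You want the late spiking gone and that sharp early deflection intact. If UP states survive, try a somewhat lower current that still evokes them in ordinary ACSF.

Make the map in high divalents from an average of nine or more trials free of UP states, and demonstrate recovery afterward. Expect most layer 2/3 responders to disappear.

Before calling the remainder monosynaptic, patch a sample for latencies under 10 ms with submillisecond jitter, and screen for antidromic firing with CNQX plus APV. Report that high divalents can hide marginal responders.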